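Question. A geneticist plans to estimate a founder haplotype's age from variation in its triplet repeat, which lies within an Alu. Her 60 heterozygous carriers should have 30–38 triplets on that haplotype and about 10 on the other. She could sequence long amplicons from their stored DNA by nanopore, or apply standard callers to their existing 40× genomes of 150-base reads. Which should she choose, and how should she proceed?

Model answer. The alleles of interest only just fit within a short read. A randomly positioned interval rarely contains the whole of something close to its own size, so nominal coverage overstates the useful evidence. Here the founder allele would have only a handful of spanning reads, while its partner would have a dozen or so, before losses from repetitive flanks.

This probably accounts for standard callers disagreeing with long-read amplicons in as many as most such carriers. HipSTR often returns only the short allele, whereas ExpansionHunter's errors need not run that way. Miscalls would be read as mutations, and the added scatter could make the haplotype seem too old.

She should choose amplicons for all 60, retaining short-read SNPs to identify the haplotype. She should amplify from unique flanks, record gel sizes and gather about 3,000 reads through the repeat per carrier, inspecting any carrier with two short alleles for dropout. One basecalling model must serve throughout, since mixing models could itself add variation. Finally, because depth does not guarantee exact counts, she should size a subset independently by fragment analysis.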